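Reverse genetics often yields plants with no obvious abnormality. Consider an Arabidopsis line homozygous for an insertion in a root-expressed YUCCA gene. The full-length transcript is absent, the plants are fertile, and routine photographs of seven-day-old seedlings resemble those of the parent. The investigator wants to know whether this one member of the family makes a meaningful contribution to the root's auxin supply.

Grow the seedlings on vertical plates for three days in darkness, followed by four in continuous light. Horizontal culture can conceal a modest auxin shortage, whereas this regime gives even the mild wei8 (taa1) mutant the disoriented roots and degenerating meristems associated with wei8 tar2. Score growth direction and tip organization against wild type and wei8 on each plate. A negative result is uninformative unless wei8 is clearly abnormal. Support comes chiefly from one mutant in one laboratory, so check the enhancement locally with a horizontal set.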